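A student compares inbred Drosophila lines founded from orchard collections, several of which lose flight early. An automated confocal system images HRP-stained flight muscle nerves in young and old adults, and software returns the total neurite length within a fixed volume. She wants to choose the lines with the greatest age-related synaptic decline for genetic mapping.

1. The usual choice would be lines whose arbors shrink, but this misses affected lines. Why?

HRP labels membrane even after synapses deteriorate. Failing arbors can grow, hold steady or shrink, depending on background.

2. What should she measure instead?

She should co-stain Synapsin and dPak, detect boutons by HRP alone, and calculate 100 × positive boutons / all boutons for each, using thresholds from young controls.

3. Which lines should she choose?

She should choose those losing markers faster than controls, whatever their length. Evidence in wild-derived lines is sparse, so she should pilot this alongside flight tests.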